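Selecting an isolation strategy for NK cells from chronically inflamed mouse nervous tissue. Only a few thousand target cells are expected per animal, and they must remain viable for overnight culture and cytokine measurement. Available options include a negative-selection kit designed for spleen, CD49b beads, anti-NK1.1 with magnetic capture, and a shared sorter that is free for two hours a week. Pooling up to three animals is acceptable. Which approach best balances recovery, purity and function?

Sorting directly from a myelin-depleted suspension is the best balance. Two hours should accommodate roughly four to six samples if preparation is finished beforehand.

1. Perfuse with cold PBS and pool two or three animals per replicate. Dissociate gently, adding collagenase D at 1 mg/ml with DNase I for 20 to 30 minutes at 37°C if the tissue is fibrous.

2. Remove myelin with 30% isotonic Percoll at about 700 g for 15 minutes, then wash and filter the pellet.

3. Block with anti-CD16/32 and mouse serum. Sort live, single, CD45-high, low-side-scatter cells that lack CD3, CD19, Ly6G, F4/80 and CD64 and express CD49b plus NKp46. Myeloid exclusion matters because activated microglia and macrophages contribute cytokines and may express NK1.1 themselves, which blocking cannot fix. That expression is unsettled and may vary by model, so check NK1.1 on myeloid cells in a spare aliquot before using it in place of NKp46. Do not exclude CD11b, which mature NK cells express.

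4. Use a 100 µm nozzle at about 20 psi and collect into medium containing 20% serum, ideally in the culture plate.

5. Culture 2,000 to 5,000 cells in 50 to 100 µl in round-bottom wells with 5 to 10 ng/ml IL-15. Include an IL-15-only baseline and a positive control with IL-12 and IL-18 at about 10 ng/ml each. Measure cytokines with a sensitive bead assay, or use IFN-γ ELISpot when cells are scarcest.

NK1.1 and NKp46 are both activating receptors, so first compare sorted and untouched splenic NK cells at the same low density to check for effects on survival and secretion.

The spleen kit is useful as a pre-enrichment if sorting time becomes limiting, but it costs cells and is not designed to remove microglia or neural cells. CD49b beads are the best fallback without a sorter, provided purity is checked and intracellular staining confirms the cytokine source. Anti-NK1.1 capture ranks last because bead cross-linking can activate the cells, and any NK1.1-positive myeloid cells would be captured too and pass an NK1.1 purity check.

If the only question is which cytokines the NK cells can make, skip purification and stimulate the mixed leukocytes for four to six hours with brefeldin A before intracellular staining.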